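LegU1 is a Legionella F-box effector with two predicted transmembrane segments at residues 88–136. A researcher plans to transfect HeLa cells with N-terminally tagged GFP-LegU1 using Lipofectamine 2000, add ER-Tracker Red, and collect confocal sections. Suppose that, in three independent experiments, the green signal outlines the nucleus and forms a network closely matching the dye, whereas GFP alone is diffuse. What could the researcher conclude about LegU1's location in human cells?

Let's sketch the protein first. We have about 27 kDa of GFP, then 87 residues of LegU1, then a 49-residue stretch long enough for two membrane helices of roughly 20 residues and a short turn. Could the tag hide the real address? An N-terminal GFP can mask a cleavable signal peptide or mitochondrial presequence, but the apparent targeting information here is internal and well separated from the tag. An F-box protein also needs to face the cytosol to meet its partners, which suits a hairpin anchor with GFP outside the membrane. To mislead us, the tag would have to suppress another signal for which we have no evidence, and GFP alone shows no ER preference. A C-terminal fusion would be a reasonable confirmation, but redirection is unlikely.

Next, could we be catching protein in transit, or overloading its exit route? As rough estimates, synthesis takes a minute or two, GFP matures in tens of minutes, and ER export usually takes tens of minutes to a couple of hours. Against a typical day of expression, protein headed elsewhere should have visibly accumulated in the Golgi or at the surface. Saturation could hold some back in very bright cells, but it would have to hide essentially the whole downstream pool. That is unlikely, and dim cells offer an easy check.

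Finally, ER tubules are roughly 50–100 nm wide against about 250 nm optical resolution, so we can't determine membrane topology. We can still recognize the organelle, because a nuclear rim plus a dye-matched network is distinctive.

We can conclude that GFP-LegU1 localizes predominantly to the endoplasmic reticulum, including the continuous nuclear envelope, in HeLa cells, without needing other bacterial proteins. That fits anchoring by its predicted transmembrane segments, although it doesn't prove insertion or establish where native LegU1 sits during infection.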